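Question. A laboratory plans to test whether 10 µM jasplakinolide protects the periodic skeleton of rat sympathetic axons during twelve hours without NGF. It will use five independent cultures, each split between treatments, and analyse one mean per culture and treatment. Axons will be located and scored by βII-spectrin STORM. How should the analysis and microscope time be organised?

Model answer. Pseudoreplication is not a problem, because cultures are the units of analysis.

However, one signal governs both inclusion and outcome, so material that loses it goes unsampled, however many replicates are taken. Similarly, receptor-binding probes can miss impaired tumour T cells, probably through weak binding, making the population seem more functional.

Here, omitting spectrin-free stretches would inflate protection. In mouse DRG axons, this dose creates such stretches, by an unknown mechanism, while keeping most regions periodic. Withdrawal alone disorders spectrin without reducing coverage. Rat sympathetic axons may behave similarly, which a drug-versus-vehicle pilot in NGF should reveal.

That pilot should also confirm a distal sampling zone, since healthy mouse DRG axons appear poorly periodic proximally. Then select axons by βIII-tubulin, book widefield time for coverage and STORM time for periodicity, and analyse these as separate outcomes.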